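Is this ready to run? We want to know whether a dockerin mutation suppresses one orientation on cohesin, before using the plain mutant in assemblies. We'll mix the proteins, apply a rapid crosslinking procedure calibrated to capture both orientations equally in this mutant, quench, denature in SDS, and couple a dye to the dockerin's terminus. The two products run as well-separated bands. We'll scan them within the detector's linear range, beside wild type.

Most people would ask whether one orientation crosslinks more readily, but your calibration covers that.

What caught my eye was a fluorescent derivative speaking for an undecorated protein. Attachments can change how severe a mutation appears. In worms, for example, a fluorescent tag slightly weakens the developmental protein LIN-28 and hides defects caused by its overproduction. With dockerins in smFRET, even a terminal dye can destabilise one orientation, making a weak mutation look like a knockout. That calls for an independent measurement of labelled and unlabelled mutant.

To do this, however, the dye must be present while the partners can still choose how to bind. Yours arrives after the orientations have been covalently recorded and the proteins unfolded. It cannot turn one crosslinked product into the other.

Run it as written. Divide each band's intensity by the sum of the two, and compare mutant with wild type. You need no extra control for a dye-induced shift in orientation.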